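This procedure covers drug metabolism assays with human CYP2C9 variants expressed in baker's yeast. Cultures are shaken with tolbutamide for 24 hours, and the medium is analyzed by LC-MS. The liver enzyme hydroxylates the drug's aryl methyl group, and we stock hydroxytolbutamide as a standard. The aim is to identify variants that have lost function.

A quick reading of hydroxytolbutamide alone could label a working variant nonfunctional. Long cultures may carry a primary alcohol on to the acid, an effectively irreversible step that can drain the alcohol despite yeast reductases.

1. **Search for the alcohol (+15.995 Da), aldehyde (+13.979) and acid (+29.974).** Acid is the leading prediction for pinoxaden with plant CYP81s, but that narrow precedent may not transfer, so keep both alcohol and acid as candidates.
2. **Verify even small peaks.** Require an excess over empty vector and confirmation by fragmentation or a standard, to exclude background.
3. **Retest culture negatives in microsomes, and the reverse.** Either assay can miss activity, even when an easier control substrate is oxidized. If they disagree, match doses and measure uptake.
4. **Sample at 1, 3 and 6 hours, and feed hydroxytolbutamide to empty-vector yeast.** These checks test for transient alcohol and for oxidation by the host.
5. **Compare specific activities in microsomes with quantified P450.** Culture peak areas establish only turnover.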